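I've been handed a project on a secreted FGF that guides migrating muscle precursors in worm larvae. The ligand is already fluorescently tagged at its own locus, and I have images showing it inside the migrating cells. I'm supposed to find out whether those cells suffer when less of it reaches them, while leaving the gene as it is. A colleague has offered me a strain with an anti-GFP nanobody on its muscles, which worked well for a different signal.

Borrowing the strain is tempting, but what would I conclude if the cells migrated normally? I couldn't distinguish dispensable dispersal from an empty trap. Morphotrap catches Wnt yet misses EGL-17::YPET, and since the cause is unknown, a matching tag gives me no assurance. For another ligand I could try it and look for accumulation. For EGL-17, I should go straight to the receptor.

I need the isoform that actually binds, which means EGL-15(5A), because 5B belongs with LET-756. I also need a nearby tissue that ordinarily gathers no ligand, and body wall muscle fits. I'll make Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH and put one copy into a safe harbour using Cas9 and a self-excising cassette. Then I'll cross it to the tagged strain, adding Phlh-8>2x mTurquoise2::PH so I can trace the targets.

My first spinning disk session decides whether I continue. I must see ligand on muscle near the source, and none there without the transgene. Gut glow could fool me, so I'll subtract a channel excited at 445 nm and collected near 642 nm. Capture is established for mNeonGreen, and I shouldn't assume it for other tags. I'll also check muscle appearance in case the receptor signals or binds something else.

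Next I'll stage by vulval development and score both myoblasts after they should have centred over the uterine cells and P6.p. I expect only around half to miss, mostly by stopping short, since little ligand is needed.

To demonstrate depletion, I'll measure signal within each outline in z-projections, ideally on a photon-counting camera. Stranded cells could be dim simply from being far away, so I'll use only correctly positioned ones. I'll run Mann–Whitney tests against controls at the one-cell and eight-cell stages, expecting reductions at both.

My claims will stop at larvae. This design wouldn't suit purely contact-delivered ligands, and abolishing dispersal would require permission to tether the endogenous protein.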